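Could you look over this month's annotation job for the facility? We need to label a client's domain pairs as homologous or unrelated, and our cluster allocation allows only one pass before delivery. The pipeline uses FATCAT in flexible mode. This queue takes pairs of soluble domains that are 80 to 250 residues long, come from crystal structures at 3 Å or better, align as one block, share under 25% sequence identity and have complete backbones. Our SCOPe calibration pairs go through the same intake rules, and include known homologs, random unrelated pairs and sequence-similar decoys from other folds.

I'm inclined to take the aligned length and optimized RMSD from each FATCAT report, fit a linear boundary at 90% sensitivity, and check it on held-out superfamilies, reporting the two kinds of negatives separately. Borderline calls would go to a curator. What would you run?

The main risk with aligned length and RMSD is that they get their meaning from rigid superposition. In flexible mode, FATCAT can introduce twists that fit pieces of unrelated domains separately, giving a long alignment with a deceptively low RMSD. Your queue, however, only takes pairs that align as one block. With no twists, the optimized RMSD describes a single rigid fit, so switching modes or adding a twist penalty should gain you nothing.

Size could also mislead, since 70 aligned residues mean more in an 80-residue domain than in a 250-residue one. But that range is fairly narrow, and the calibration pairs obey the same limits, so any cost should appear in your held-out error rates. Complete backbones and the resolution cutoff leave little room for missing segments or poor coordinates to distort either number. Nor should easy homologs flatter the boundary, because the 25% identity ceiling applies to calibration too.

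Holding out whole superfamilies guards against learning the quirks of well-populated families, and reporting decoys separately stops easy random negatives from hiding false positives. What remains is that unrelated domains can converge on similar structures. I would expect a few such cases to be miscalled, but another geometric score is unlikely to settle their ancestry, and the curator is the best resource for those near the line. I am less sure that sensitivity will be exactly 90% on the client's mix of families than that the method suits these pairs.

I would run what you propose. Fit the linear boundary at 90% sensitivity, check it on held-out superfamilies with the two negative classes reported separately, and spend your single pass on flexible FATCAT, sending borderline calls to the curator.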